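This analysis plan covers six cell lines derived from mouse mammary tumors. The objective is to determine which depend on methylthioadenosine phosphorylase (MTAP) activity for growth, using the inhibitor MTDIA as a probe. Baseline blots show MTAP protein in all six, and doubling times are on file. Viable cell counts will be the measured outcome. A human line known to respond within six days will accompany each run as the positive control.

**Primary endpoint.** Classification will rest on the absolute IC50 after at least 12 days in medium supplemented with methylthioadenosine (MTA). The positive control will verify drug activity only. Stopping when it responds would risk false negatives, because an absent effect at day 6 can become nanomolar sensitivity by day 12.

**Conditions.** A wide MTDIA range beginning near 1 nM will be combined factorially with 0, 10 and 20 µM MTA. Each MTA level will have a control lacking MTDIA and will be analyzed separately, since potency can differ enormously between levels. Unsupplemented cultures lose MTA to the medium and cannot establish resistance.

**Maintenance.** Medium and additives will be exchanged every 48 hours. At four-day intervals, a small aliquot will be counted and the remaining cells reseeded in larger vessels to sustain control growth.

**Calculation.** The following will be computed for days 4, 8 and 12:

Corrected count = total viable cells ÷ product of the fractions retained at earlier replatings.

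R = corrected treated count ÷ corrected count of the matching MTA-only control.

The IC50 is the concentration at which R = 0.5. Where R stays above 0.5, it will be listed as exceeding the top dose. All entries will state duration and MTA concentration.

**Decision rules.** Flat interim curves will be coded as unresolved. An IC50 still declining at day 12 will trigger an extension, and discordant estimates will trigger a repeat. Only lines without a response over the entire course will be eligible for exclusion or for use as nonresponsive comparators.

**Exploratory measure.** MTAP will be blotted again around day 4. An increase could indicate temporary compensation, but the association is not known to be causal and will not affect classification.

**Limitation.** The duration is drawn from sparse evidence in human prostate cells. Its adequacy for mouse mammary cells will be judged by whether successive IC50s stabilize.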